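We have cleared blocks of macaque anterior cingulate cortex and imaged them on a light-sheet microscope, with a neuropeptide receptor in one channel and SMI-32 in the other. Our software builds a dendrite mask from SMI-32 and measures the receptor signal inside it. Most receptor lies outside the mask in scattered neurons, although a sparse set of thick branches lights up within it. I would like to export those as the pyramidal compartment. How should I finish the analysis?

Leave that compartment unclassified for now, without even a "putative pyramidal" label. An SMI-32 mask can include dendrites of large multipolar cells that are probably interneurons. If your receptor is confined to interneurons, those few cells could produce all the signal inside it.

Use your volumes to follow each positive branch back to its cell body, reimaging by confocal where necessary. Look for a pyramidal soma and one dominant dendrite heading toward the pia. Score cells with several similar radiating dendrites as multipolar, and leave disconnected branches unassigned.

Then label neighboring tissue for the receptor and a separate principal-cell marker, such as CaMKIIα. Keep the clearing and receptor staining the same, and confirm that the large cells remain visible.

Export cells as pyramidal if both shape and marker support that identity. If they are multipolar and overlap is absent, report probable interneurons and follow up with GAD67. Mixed findings stay unresolved. How often such cells occur has not been measured, so inspect your own reconstructions instead of subtracting an assumed fraction.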